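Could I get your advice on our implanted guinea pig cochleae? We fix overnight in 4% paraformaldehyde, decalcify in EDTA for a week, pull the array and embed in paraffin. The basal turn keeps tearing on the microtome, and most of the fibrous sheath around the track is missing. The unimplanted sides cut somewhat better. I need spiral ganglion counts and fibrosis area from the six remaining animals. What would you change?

My best bet is incomplete decalcification, worsened by new bone around the implant, while the sheath is coming out with the array.

1. Perfuse with 4% paraformaldehyde, open the bulla and apex, and postfix for 24 hours. Cut the lead without tugging it.
2. Trim excess bone and decalcify in 10% EDTA, pH 7.4, at room temperature with agitation. Allow two to four weeks, changing it every two or three days, and confirm the endpoint by X-ray or micro-CT.
3. Embed in epoxy resin with the array in place to support the sheath. Metal contacts require grinding and polishing, or removal before microtomy.
4. If you must use paraffin, free the array at its entry point and withdraw it slowly after decalcification. Infiltrate under vacuum and cut chilled blocks at 5 to 7 µm, accepting some sheath loss.

First, X-ray an old block for mineral and inspect a pulled array for tissue. Gritty cutting suggests calcium, whereas a soft center suggests poor infiltration. Try the revised method on a spare cochlea, then one study animal, before committing the other five.

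Process both ears alike, and measure ganglion cell density and the fraction of scala tympani occupied by fibrosis at matched locations. Your earlier specimens will underestimate fibrosis, so keep them separate.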